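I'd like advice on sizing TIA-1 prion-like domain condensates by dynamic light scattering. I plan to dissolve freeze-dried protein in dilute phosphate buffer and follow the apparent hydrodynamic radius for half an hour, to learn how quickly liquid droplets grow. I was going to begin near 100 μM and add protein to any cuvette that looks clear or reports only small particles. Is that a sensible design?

Choose the concentration under a microscope first. Small particles or a clear cuvette need not mean too little protein. The His-tagged TDP-43 low-complexity domain, taken from powder into 10 mM phosphate at nominal pH 6.0, forms fusing droplets at 40 μM but smaller, nonfusing ones at 100 μM. It also looks clearer at 200 μM than at 100 μM. Whether TIA-1 does anything similar is an open question that you can test cheaply.

1. Find the lowest concentration at which you see droplets, then make fresh samples at two, four and eight times that value.
2. Measure and match their final pH.
3. Image each at the same age and temperature, recording size and fusion.
4. Collect scattering data on parallel aliquots. Scattering alone cannot distinguish merged droplets from clusters, and settling or multiple scattering can distort the radius.
5. Before topping up any cuvette, examine a more dilute sample.

Run the half-hour measurement at the lowest concentration that gives well-resolved, visibly fusing droplets.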